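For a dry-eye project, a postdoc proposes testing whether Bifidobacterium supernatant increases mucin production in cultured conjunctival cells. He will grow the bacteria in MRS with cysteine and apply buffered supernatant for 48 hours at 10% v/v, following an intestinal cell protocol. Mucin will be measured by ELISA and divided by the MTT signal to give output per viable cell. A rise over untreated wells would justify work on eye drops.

MRS alone can depress the MTT signal, and here that signal is the denominator. Broth injury could therefore raise mucin per viable cell with no extra mucin made. The intestinal dose offers no assurance: about 3% halves the signal of BEAS-2B in a day, whereas H69 cells, which might be better at detoxification, need tenfold more. Two days is harsher still.

He should expose his conjunctival cells, in their assay medium, to uninoculated, pH-matched MRS with cysteine for the full 48 hours. Twofold steps should span 40% to under 0.1%, with untreated and cell-free wells included. Only concentrations leaving about 90% of the untreated signal or more qualify.

If 10% does not qualify, he can try paired twofold dilutions of supernatant and broth from 4% to 0.0625%, and see whether any mucin response survives dilution. At qualifying doses, he should compare mucin with matched broth, examining raw mucin as well as the ratio.

The ELISA should wait until the broth curve has fixed the dose.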